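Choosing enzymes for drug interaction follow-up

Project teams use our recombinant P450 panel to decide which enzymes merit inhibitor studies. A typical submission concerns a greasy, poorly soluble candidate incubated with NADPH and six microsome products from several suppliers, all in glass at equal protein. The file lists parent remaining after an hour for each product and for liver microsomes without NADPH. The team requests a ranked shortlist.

1. Obtain each product's own no-NADPH control before ranking anything. Preparations can differ in non-metabolic loss by tens of percentage points despite identical conditions, so the liver baseline could invent an enzyme's entire contribution or hide it.
2. Meanwhile, return only parent recoveries, with metabolism marked undetermined. Even a tentative shortlist might rank background loss alone.
3. From paired incubations, compute 100 × (parent without NADPH − parent with NADPH) / starting parent to remove each background.
4. Shortlist enzymes whose depletion clearly exceeds background, scatter and activity in non-expressing host microsomes. Settle doubtful cases by measuring metabolites, which demonstrate conversion directly.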